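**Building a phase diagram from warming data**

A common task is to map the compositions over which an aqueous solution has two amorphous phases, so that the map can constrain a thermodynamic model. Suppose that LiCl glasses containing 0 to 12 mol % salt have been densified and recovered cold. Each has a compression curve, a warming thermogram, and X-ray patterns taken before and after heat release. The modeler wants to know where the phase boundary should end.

The customary approach extends the boundary as far as the exotherm and halo shift resemble water's. This can carry it too far, because a salt-dominated glass produces both signals when it softens and relaxes. The model would then treat relaxation heat as a transition enthalpy.

Instead, end the boundary where the dense glass loses its own, lower glass transition. Expose that feature by pressure annealing (175 K at 1.9 GPa, decompression at 140 K to 0.15 GPa, then quenching). Scan at 30 K/min just beyond the first exotherm, avoiding crystallization, hold near 128 K for 30 minutes, cool and scan again.

Retain compositions with a first-scan glass transition near 120 K, even if the rescan has a large step near 140 K. Exclude those whose scans share one large step like a concentrated solution's. Diffraction at 2 K intervals should agree, with coexisting halos supporting retention and smooth drift favoring exclusion.

Laboratories disagree on the limit, which lies around 5 mol % for hyperquenched LiCl, on thin evidence, and around 10 mol % after pressure vitrification. Verify it for your preparation before fitting.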